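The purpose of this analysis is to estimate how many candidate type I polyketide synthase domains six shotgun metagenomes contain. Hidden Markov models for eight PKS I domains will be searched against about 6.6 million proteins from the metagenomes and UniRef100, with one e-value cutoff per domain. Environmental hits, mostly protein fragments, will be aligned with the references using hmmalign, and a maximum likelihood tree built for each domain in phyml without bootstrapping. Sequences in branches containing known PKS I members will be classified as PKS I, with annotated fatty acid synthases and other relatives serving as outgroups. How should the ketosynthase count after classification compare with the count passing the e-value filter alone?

A ketosynthase profile detects membership of a protein family, which extends well beyond type I polyketide synthases. It can also match FabB and FabF of bacterial fatty acid synthesis, type II PKS subunits and type I fatty acid synthases. Most bacteria carry FabF-like genes, whereas PKS I genes are patchily distributed, so these relatives can make up much of the hit list. A single e-value cutoff separates them poorly because scores depend on length as well as similarity: a complete FabF can outscore a short, genuine PKS fragment.

The main concern with the next step is that tree building was developed for largely complete, overlapping sequences, while these hits are mostly fragments. Two fragments may share no columns, and a short one may carry too little information for reliable placement. However, hmmalign positions each against the same profile, phyml treats gaps as missing data, and full-length references connect the different regions. The ketosynthase domain is also long, at roughly 420 residues, and well conserved. A fragment of 100 to 200 residues should usually distinguish PKS I from the distant FabB/FabF group. Reversing that broad separation would require widespread misplacement, which is unlikely.

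Without bootstrapping, uncertain assignments go unflagged, particularly for very short fragments and those near the boundary with animal fatty acid synthases, which are much closer to PKS I. Novel lineages outside the known branches may also be excluded. These effects blur the exact total, but are unlikely to rival the removal of ordinary fatty acid enzymes.

The ketosynthase count should therefore be lower after classification, probably substantially so, with most discarded hits grouping with fatty acid synthases and other relatives. It cannot rise, because classification selects from the filtered hits. The size of the drop depends on the cutoff and community composition, and will be greatest with a permissive cutoff. The retained count is the better estimate of candidate PKS I ketosynthase domains.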